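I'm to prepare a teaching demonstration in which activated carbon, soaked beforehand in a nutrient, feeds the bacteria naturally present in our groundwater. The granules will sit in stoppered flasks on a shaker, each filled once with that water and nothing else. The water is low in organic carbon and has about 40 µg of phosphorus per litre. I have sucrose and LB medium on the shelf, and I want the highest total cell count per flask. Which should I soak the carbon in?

My first instinct is LB, since a rich medium brings nitrogen and phosphorus along with its organic carbon. Is there any reason to overrule that?

There would be if I were packing columns. With groundwater like this passing through once, sucrose-loaded carbon carries about five times as much biofilm as LB-loaded carbon at a brief peak near day eight, even though LB wins in flasks. A flask result is therefore a poor basis for choosing a column preload.

But my flasks are the final use. Each is filled once, and no salts go in. Under those conditions mineral shortage limits growth on sucrose, and LB gives something like fifteen times as many total cells. Sucrose would need added mineral salts to pull ahead, and this demonstration uses plain water. The ordinary choice is right, and I have nothing further to compare.

I'll shake the washed, dried carbon in sterile LB for 24 hours, rinse it by shaking in sterile purified water for another 24, and put it into the flasks.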